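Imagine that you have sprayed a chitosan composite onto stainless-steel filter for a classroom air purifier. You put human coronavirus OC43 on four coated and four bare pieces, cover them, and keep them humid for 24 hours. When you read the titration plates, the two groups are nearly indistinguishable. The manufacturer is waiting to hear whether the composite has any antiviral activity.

Ordinarily you would subtract the coated log titre from the bare one and answer no. But that measures only improvement over steel, and wet steel filter can itself remove some four to five logs of recoverable OC43 in a day.

So run it again with at least three sterile plastic dishes handled identically, plus bare pieces recovered at once. Work in mean log₁₀ titres per cm². Starting titre minus plastic tells you what time did. Plastic minus bare tells you what steel did. Plastic minus coated tells you what the entire filter did, exposed steel included. Flag that as outside ISO 21702, and keep the standard figure alongside it.

If steel is active, change the exposure. Let 75 µL dry uncovered on 2.5 cm squares and plastic in the safety cabinet, about three hours, then recover and titrate. Steel can be inactive during such brief drying, letting the coating's effect show. Evidence for this is narrow, so verify that your bare pieces match plastic before crediting the composite.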